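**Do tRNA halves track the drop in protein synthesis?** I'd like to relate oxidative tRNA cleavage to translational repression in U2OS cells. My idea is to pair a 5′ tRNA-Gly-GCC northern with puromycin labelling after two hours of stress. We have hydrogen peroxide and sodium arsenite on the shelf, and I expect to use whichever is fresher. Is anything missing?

You could wrongly dismiss halves with peroxide, which makes few or none in U2OS, or blame oxidation for arsenite's halves, which N-acetylcysteine (NAC) doesn't reduce. Use 100 µM menadione for two hours, where 5 mM NAC abolishes cleavage.

Outcomes depend somewhat on the lab, so first blot all three agents and vehicle, with and without NAC, and check viability. Claim oxidative cleavage only if a non-thiol antioxidant (not ascorbate) also blocks it. Once the pattern holds, do your puromycin labelling under menadione.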